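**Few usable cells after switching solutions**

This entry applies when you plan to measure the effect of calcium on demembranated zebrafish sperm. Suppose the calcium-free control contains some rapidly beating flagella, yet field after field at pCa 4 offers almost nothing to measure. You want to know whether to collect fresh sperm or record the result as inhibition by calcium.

A demembranated flagellum runs on the ATP in its bath, which affects both whether it starts and how fast it beats. In zebrafish sperm, ATP above 50 µM produces a faster beat in EGTA from fewer reactivated cells. At pCa 4 the shortfall grows, and 150–200 µM can suppress beating completely in sperm that still beat at 50 µM. A still field therefore does not establish that the preparation is bad or that calcium alone stops beating.

Look up the ATP concentration in your mix. If it exceeds 50 µM, remake both solutions with less, since changing only the calcium solution would confound the comparison. Lowering ATP works whether the cause is ATP itself or its ratio to ADP.

Use sperm kept on ice and collected within the past hour. Add 1 µl of suspension to 10 µl of each solution, record at 100 frames per second, and score the proportion moving along with frequency. Expect a slower control and beating cells in calcium, and continue the experiment with 50 µM ATP and 50 µM ADP in both.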